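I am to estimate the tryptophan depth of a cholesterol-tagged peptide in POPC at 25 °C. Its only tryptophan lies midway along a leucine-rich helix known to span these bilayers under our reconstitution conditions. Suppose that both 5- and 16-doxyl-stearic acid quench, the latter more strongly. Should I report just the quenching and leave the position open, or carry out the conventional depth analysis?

A lipid tag and a strong 16-doxyl response make me pause, because a label on a pliable chain can meet targets away from its nominal depth. With loosely tethered peptides, 16-doxyl alone can quench an exposed tryptophan, probably by reaching the interface, so that the residue falsely appears buried.

That error needs a tryptophan at the surface. Mine is held halfway along a membrane-spanning helix, and there is no second one for a straying label to meet. A response to both probes is also what I'd expect from an inserted residue.

I'll take the conventional route. I'll compare the probes at equal membrane concentrations, calculate an approximate depth, and report the tryptophan as lying in the hydrocarbon core.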